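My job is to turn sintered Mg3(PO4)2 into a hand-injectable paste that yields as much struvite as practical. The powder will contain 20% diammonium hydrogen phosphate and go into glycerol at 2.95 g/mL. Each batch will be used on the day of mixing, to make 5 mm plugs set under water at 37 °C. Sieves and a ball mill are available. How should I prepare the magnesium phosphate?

Shelf life is the usual anxiety with premixed pastes, but same-day use removes it.

What needs thought is the temptation to take a helpful treatment as far as the equipment allows. Returns can reverse when one requirement is oversupplied at another's expense. Microbiologists see a reversal with *Porphyromonas gingivalis*, where a crowded starting culture can leave less film attached to plastic than a sparse one, although nobody knows why.

My equivalent of crowding would be prolonged milling. Bacteria cannot tell me the outcome, but it is known for this paste: fines favour dittmarite, which binds one water against struvite's six. All the water must come from the bath, and tight pores and a quickly set surface probably hold it back, even in small plugs.

So finer powder would buy no conversion and could cost almost all my struvite. I will sieve the crushed material below 355 µm, dry-mill for about an hour, and check for a median near 13 µm by laser diffraction in isopropanol. If injection is hard, I will replace a quarter with 3–4 µm powder, separately wet-milled in ethanol and dried, since that blend flows more easily than either powder alone. I will keep the lowest fines content that works in our syringe.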